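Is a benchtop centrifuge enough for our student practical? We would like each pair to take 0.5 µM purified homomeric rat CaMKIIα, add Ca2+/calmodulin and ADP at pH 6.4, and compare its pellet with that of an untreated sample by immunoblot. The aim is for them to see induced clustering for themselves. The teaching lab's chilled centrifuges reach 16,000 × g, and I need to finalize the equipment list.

Those centrifuges will do the job. Induction strongly increases the CaMKIIα pellet at 16,000 × g, and α is what your students will have.

The warning you may come across concerns the β isoform. Purified β homomers at the same concentration show hardly any induced increase at that force, and need 100,000 × g to show it clearly. That is no reason to change an assay containing only α.

Give the class pre-cleared kinase. Have each pair incubate one sample for 5 min at room temperature in the pH 6.4 buffer with 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP. Their non-induced sample should be at pH 7.4 with 50 mM EGTA and none of the three inducers. An extra EGTA tube at pH 6.4 lets them see how much is due to acidity alone.

They should spin the tubes together in the cold, blot equal proportions of pellet and supernatant, and compare the induced pellet with the controls. Put the 16,000 × g benchtop machines on your list.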